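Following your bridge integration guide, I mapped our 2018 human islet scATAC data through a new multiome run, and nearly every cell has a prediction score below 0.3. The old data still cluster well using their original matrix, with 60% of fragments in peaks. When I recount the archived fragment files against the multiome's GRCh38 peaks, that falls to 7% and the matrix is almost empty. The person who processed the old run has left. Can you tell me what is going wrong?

Your archived fragments are most likely aligned to hg19 (GRCh37). They would match their original peaks, giving 60%, but mostly miss GRCh38 peaks because the coordinates differ, leaving the bridge almost nothing to work with.

To confirm, look for the reference in old logs or a BAM header. Chromosome 1 is 249,250,621 bases long in hg19 and 248,956,422 in GRCh38. With only fragments, calculate TSS enrichment against each build's annotation, and the right one should be clearly higher.

The fix depends on what survives:

- If you have FASTQs, or a BAM retaining cell barcodes, realign to the multiome's reference. This is the cleanest route.
- If you only have fragments, convert them with liftOver or CrossMap and the hg19 to hg38 chain, keeping the barcode and count columns. Then sort, bgzip and index with tabix. You should lose only a small fraction.
- For a quick test, lift the multiome peaks to hg19, count there, and restore their GRCh38 names.

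After recounting, rerun TF-IDF and mapping. Fragments in peaks should recover much of the way to 60%.

If the old data prove to be GRCh38, check that the multiome peak file is complete and gives a good fraction with its own fragments, then compare barcodes and chromosome names. A wholesale naming mismatch would usually give zero counts or an error.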